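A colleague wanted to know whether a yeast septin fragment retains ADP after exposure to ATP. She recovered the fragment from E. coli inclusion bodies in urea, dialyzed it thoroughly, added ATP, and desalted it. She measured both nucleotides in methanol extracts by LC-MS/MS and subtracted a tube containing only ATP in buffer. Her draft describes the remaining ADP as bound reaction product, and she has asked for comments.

That ADP could predate the reaction. Host nucleotides can survive urea and dialysis, and her protein-free tube cannot reveal them. She should process the same batch without ATP, subtract a buffer blank, and divide by recovered monomer. She should then subtract this baseline from her blank-corrected amount per monomer, separately for ATP and ADP, and report total, baseline and difference. Only gains beyond replicate uncertainty count. How often proteins retain nucleotide is poorly known, so each batch needs checking. Claiming hydrolysis also requires a controlled time course of unseparated reactions.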